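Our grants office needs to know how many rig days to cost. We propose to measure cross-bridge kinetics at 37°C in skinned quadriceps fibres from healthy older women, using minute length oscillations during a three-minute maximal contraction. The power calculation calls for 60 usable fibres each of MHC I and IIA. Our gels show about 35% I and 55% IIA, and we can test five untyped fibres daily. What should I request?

Request about 39 days, plus time for preparation breakages. Budgeting for most fast fibres to fail would inflate the cost, because their heat fragility appears protocol-dependent. Fix the ends with glutaraldehyde, activate first at 15°C and oscillate by only 0.05% of length in ATP-regenerating solutions. You can then expect about 5% exclusions in either type.

The scarcer slow fibres set the total. Even allowing 12% exclusions, you need 60/(0.88 × 0.35), or 195 fibres. The evidence for this allowance is narrow, so verify it during your first weeks.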